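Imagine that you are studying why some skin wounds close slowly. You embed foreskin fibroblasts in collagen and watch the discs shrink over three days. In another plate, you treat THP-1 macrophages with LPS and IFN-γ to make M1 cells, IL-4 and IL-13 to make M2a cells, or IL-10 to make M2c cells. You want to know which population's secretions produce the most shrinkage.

Your most important decision is which hours of secretion to study. The first day's medium contains your additives, and LPS with IFN-γ changes shrinkage unaided. Replace it, however, and you also lose the opening M1 surge of TNF-α, IL-1β and IL-18. Other factors keep coming, so second-day media can all be active yet indistinguishable. The solution is to measure the first day's output and assemble it yourself.

First, collect at 24 hours, centrifuge and freeze at −80°C. Give the cells additive-free medium and collect again at 48 hours.

Second, analyse both samples from a minimum of three independent batches. Measure the three surge cytokines, MCP-1, IL-8, TGF-β, IL-12 and the polarising cytokines. Think about IL-6 too, especially with donor cells.

Third, see whether the distinguishing signals persist. If so, second-day medium may serve. If not, blend recombinant factors into fresh medium at each population's average early levels, excluding the additives.

Fourth, incubate each population's additives in medium for 24 hours without cells, allowing them to decay.

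Fifth, divide your polymerised discs among plain medium, original early medium, additives, blend, and blend plus additives.

Sixth, hold serum constant within comparisons, testing blends at 2.5% and 10%. Prefer 2.5%, because serum promotes shrinkage and can conceal differences.

Seventh, image at 24, 48 and 72 hours, as the groups may separate only late. Percentage compaction equals 100 × (1 − area/initial area).

Now, why should anyone trust your blend? Because you can put the additives back and ask whether it acts like the original. If it fails, suspect absent factors or incorrect active doses. If it passes, compare the blends alone. The additives-only discs reveal whether carryover could explain the original's effect.

This method has had little testing, so never skip the timing check. Remember also that blends omit vesicles, lipids, unmeasured proteins and crosstalk, and do not identify which cytokine is responsible.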